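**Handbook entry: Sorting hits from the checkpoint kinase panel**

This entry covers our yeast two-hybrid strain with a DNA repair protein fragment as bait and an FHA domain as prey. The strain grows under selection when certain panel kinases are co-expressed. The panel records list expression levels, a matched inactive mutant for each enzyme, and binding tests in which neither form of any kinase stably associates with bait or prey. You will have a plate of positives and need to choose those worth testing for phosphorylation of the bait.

Most people would begin by substituting the inactive mutants and keeping the hits that stop growing. For this panel, that is the right choice. It becomes unsafe when a kinase can hold bait and prey together, since growth from that bridge can cover up a real catalytic contribution. Our kinases stably bind neither partner, so use the standard filter.

1. **Retransform each positive into fresh yeast.** Use several independent colonies, because a host mutation can produce growth unrelated to the kinase. Remove hits that do not repeat.
2. **Plate active kinase, inactive mutant and no-kinase strains together.** Spot equal dilutions on selective and reporter-nonselective media, so that poor viability is not mistaken for a lost interaction.
3. **Include each kinase with empty prey.** Discard hits that grow here, because their signal does not report binding to the FHA domain.
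4. **Compare kinase levels by immunoblot.** A mutant that fails to accumulate tells you nothing about the need for catalysis.
5. **Shortlist hits that grow only with the active enzyme.** Set aside those whose mutant grows equally well. With no sign of a bridge, there is little reason to suspect a concealed catalytic effect.
6. **Validate the shortlist in mammalian cells.** Compare active enzyme, mutant and empty vector at similar expression. Measure phosphoprotein stain relative to total protein in immunoprecipitated bait, and bait captured by immobilized prey relative to input. Require both to rise reproducibly above both controls, because yeast growth does not reveal what was phosphorylated.
7. **Titrate both forms in a functional assay.** This tests whether activity has a consequence. Report successes as candidates, since overexpression does not establish the site, direct transfer or physiological relevance.

Repeat the binding tests whenever you change the bait, prey or panel, because step 5 depends on them.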